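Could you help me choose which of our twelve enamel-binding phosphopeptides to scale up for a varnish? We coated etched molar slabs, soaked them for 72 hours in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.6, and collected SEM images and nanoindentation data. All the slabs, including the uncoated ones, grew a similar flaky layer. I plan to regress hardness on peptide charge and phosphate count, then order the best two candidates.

Hold the order, because these hardness values may say little about your peptides. Your buffer is strongly supersaturated, and matching flakes on uncoated slabs suggest that mineral precipitated spontaneously. That can hide a capable template, even with trace fluoride, leaving your regression to fit variation in loose deposit.

The essential change is to repeat the incubation in artificial saliva for about six days. Record its composition, keep it at 37 °C, replace it daily, and sample on days three and six. Pilot a few candidates alongside uncoated and unmodified-peptide controls, which should gain little mineral, and then run all twelve.

Examine cross-sections for aligned crystals continuous with the enamel. If only coated slabs carry a thin ordered layer, incubate longer. Then calculate hardness recovery as (treated − etched)/(sound − etched), and use that in your regression, shortlisting only peptides that give ordered growth.

Support for these conditions is limited to one peptide family in vitro, so let your pilot settle the medium and timing before you discard any candidate.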